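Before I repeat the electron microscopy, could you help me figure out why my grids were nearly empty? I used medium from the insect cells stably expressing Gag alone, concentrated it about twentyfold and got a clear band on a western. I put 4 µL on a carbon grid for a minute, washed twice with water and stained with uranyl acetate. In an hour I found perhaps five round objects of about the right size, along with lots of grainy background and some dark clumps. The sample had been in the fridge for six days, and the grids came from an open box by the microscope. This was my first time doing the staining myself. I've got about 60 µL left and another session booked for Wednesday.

My best bet is poor sticking, because stored carbon grids turn hydrophobic. Next are too few intact particles (westerns also detect soluble Gag) and concentrated medium components, which would explain the graininess. Six days refrigerated is usually tolerable.

1. Glow discharge fresh grids for about 30 seconds just before use. Drops should spread rather than bead.
2. Adsorb 4 µL for five minutes, wash twice briefly, and stain for 45 seconds with freshly spun 2% uranyl acetate, as clumps may be precipitate.
3. Have someone experienced stain a known good sample alongside. If only yours is empty, suspect the preparation.
4. Before Wednesday, if possible, pellet fresh medium through 20% sucrose (100,000 × g, 90 minutes) and resuspend in 50 µL HEPES saline as a cleaner, stronger backup.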